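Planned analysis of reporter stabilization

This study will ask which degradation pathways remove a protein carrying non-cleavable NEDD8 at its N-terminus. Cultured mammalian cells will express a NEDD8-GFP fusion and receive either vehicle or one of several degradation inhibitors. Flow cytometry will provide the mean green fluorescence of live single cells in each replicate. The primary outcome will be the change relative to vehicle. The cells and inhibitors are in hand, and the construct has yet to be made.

The construct will include an eight-residue spacer after NEDD8, because direct attachment leaves GFP almost nonfluorescent in mammalian cells and conceals most accumulation. The spacer should preserve rapid degradation, but its benefit has not been widely tested. Before analyzing outcomes, we will therefore inhibit ubiquitin E1 in our own cells and calculate the rise in mean fluorescence divided by the rise in immunoblot signal. Flow data will be accepted if this value is comparable to that of a reliably fluorescent, destabilized GFP on the same blot. If it is severalfold lower, blotting will supply the primary outcome.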